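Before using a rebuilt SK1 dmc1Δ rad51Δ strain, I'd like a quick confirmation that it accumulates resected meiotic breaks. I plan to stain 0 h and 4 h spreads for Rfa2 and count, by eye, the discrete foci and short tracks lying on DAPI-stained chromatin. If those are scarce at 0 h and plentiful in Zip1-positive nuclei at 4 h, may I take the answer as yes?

You may. Rfa2 misleads in this background when its large clumps in DAPI-poor regions are pooled into whole-nucleus intensity, since clumps can form without any resection. You are counting only discrete foci and short tracks on chromatin, so clumps never enter your score, whatever they are made of. Code the slides, use identical imaging settings for both time points and count about 100 nuclei from each. If you see the increase you describe, record that the strain accumulates resected breaks and put it to use.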